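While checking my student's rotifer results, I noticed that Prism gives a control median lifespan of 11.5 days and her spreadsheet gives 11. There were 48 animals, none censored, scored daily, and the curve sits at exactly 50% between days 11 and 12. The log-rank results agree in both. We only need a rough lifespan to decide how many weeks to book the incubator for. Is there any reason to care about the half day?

No, the half day doesn't matter, and neither calculation is wrong. When survival sits at exactly 50%, Prism averages the two times bounding that flat stretch, giving 11.5, while the spreadsheet evidently takes the first day survival reaches 50%, giving 11. The log-rank test doesn't use the median, so it is unaffected.

For the incubator, go by when the last animal died in your longest-lived group, since half the controls are still alive at the median. Add setup time and a spare week. Four weeks will probably cover it, or five if you expect a treatment to extend lifespan much.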